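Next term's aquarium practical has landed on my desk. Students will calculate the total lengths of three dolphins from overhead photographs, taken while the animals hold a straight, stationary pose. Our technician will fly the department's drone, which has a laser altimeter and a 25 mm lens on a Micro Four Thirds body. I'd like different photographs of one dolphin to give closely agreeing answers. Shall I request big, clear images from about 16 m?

Lengths obtained this way are more precise from 40–50 m, where they vary by about 1%, than from 16 m, where they vary by 2–3%. Close-ups would therefore give my class more disagreement, with little or nothing gained in average accuracy. My own suspicion falls on the height readings: length scales directly with height, and being 20 cm out means 1.25% at 16 m but only 0.4% at 50 m. I'll request photographs from 45 m, and give the students the lens calibration and true vertical heights to work with.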